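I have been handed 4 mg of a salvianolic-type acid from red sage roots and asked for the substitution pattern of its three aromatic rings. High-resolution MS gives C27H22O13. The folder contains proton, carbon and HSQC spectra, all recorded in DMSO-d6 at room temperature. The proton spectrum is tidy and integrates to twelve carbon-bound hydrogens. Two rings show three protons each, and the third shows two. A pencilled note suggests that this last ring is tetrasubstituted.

Before I accept that note, I need to know whether twelve is the whole count. In these acids, an aromatic or oxymethine signal can broaden into the baseline while the rest stay sharp, especially near an aryl ether next to a carboxyl group. A trisubstituted ring would then look tetrasubstituted. The carbon and HSQC spectra cannot rule this out, since their signals can vanish too. Twelve is a lower bound.

I will start with the balance: missing H = formula H − observed C–H − exchangeable H. Here, 22 − 12 leaves ten hydrogens to explain, and I must not simply call them all hydroxyls. I will check the integrals against a sharp one-proton signal and look for couplings without partners. A doublet of doublets near 8 and 2 Hz needs a meta proton, visible or otherwise.

Then comes the experiment that matters most. I will add a few microlitres of D2O to the same tube, reacquire and recount. The OH and COOH peaks will go, but I am looking for peaks that appear. Even a low, broad singlet in the aromatic or oxymethine region belongs in the count.

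If carbons or correlations are still missing, I will record HSQC and HMBC warm, starting around 328 K, and read the carbon shifts from the cross-peaks. If broadening persists, I will try methanol-d4 or acetone-d6 and keep whichever conditions show the most. The evidence for this remedy comes from very few compounds, so I will overlay my spectra to see whether it helps this one.

Only then will I assign the rings and connect the units by HMBC, using NOESY where correlations across an ether are absent. I can report the pattern once every coupling has a partner and every atom in the formula has a place.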